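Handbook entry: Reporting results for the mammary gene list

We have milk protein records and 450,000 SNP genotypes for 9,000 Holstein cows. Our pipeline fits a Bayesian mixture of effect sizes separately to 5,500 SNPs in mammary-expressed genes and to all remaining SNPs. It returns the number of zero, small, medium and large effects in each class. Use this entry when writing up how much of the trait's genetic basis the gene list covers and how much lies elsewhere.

A hasty report would call every effect in the remainder something the list missed. BayesRC can put effects there even when the list holds every causal variant, because linked SNPs substitute for causes that are hard to locate. With a few thousand causal variants, this leakage can range from a few hundred to a few thousand mostly tiny effects. Step 3 therefore matters most.

1. Tabulate mean counts by class and component over several independent chains. Agreement checks convergence, but all chains can leak alike.
2. Divide each class's non-zero count by its size, and take the inside-to-outside ratio. This measures enrichment, probably conservatively, since leakage lowers it.
3. Simulate phenotypes on our own genotypes, matching heritability, sample size and class sizes. Put all causal variants in the mammary class first, then move increasing fractions outside, and refit replicates of each scenario. This shows how much our data leak when the truth is known.
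4. Report every scenario that reproduces the real table. If the all-inside scenario does, the counts establish no outside contribution, although they do not prove the list complete.
5. Estimate variance shares by weighting small, medium and large counts by 0.0001, 0.001 and 0.01. Discount outside variance or small outside effects only if step 3 shows substantial leakage, because either may be real.
6. Sum inclusion probabilities over 50 kb windows, since linked SNPs share signal. Well-supported large outside effects in weak linkage disequilibrium (LD) with the list are better evidence of missed loci.
7. Compare validation accuracy with a model without classes, because even a truly enriched list may not improve prediction.

Never subtract a standard allowance for leakage. The range above rests on simulated cattle traits with long-range LD, genotyped causal variants and effects that follow the model's own mixture.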